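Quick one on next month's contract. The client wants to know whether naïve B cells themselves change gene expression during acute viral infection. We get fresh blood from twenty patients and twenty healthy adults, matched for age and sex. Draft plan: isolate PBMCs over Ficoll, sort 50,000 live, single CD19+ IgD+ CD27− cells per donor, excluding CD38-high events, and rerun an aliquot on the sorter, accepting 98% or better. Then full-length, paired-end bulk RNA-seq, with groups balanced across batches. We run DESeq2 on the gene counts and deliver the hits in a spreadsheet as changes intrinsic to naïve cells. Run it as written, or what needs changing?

Start with what is in the blood. During acute viral infection, plasmablasts can rise from a tiny fraction of B cells to a substantial one, and they travel through Ficoll with the naïve cells. Handling can alter expression too, but fresh samples processed alike in balanced batches give that little opportunity to imitate infection.

At the sorter, your gates exclude most plasmablasts, memory cells and doublets. The rerun is a sensible check, although 98% still allows 1,000 other cells among 50,000. Once you lyse them, each contributes according to its RNA content. If a plasmablast holds twenty times the messenger RNA of a resting cell, just 0.5% contamination supplies about 9% of the library. Because this would occur mainly in patients, twenty donors per group could make the false signal highly significant.

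The RNA next becomes reads, and the reads become gene counts. Higher XBP1 or proliferation genes in that table could mean either that naïve cells are responding or that a few differentiated cells slipped through. DESeq2 cannot tell which, and simply deleting those genes could discard a real response.

Counting, however, throws away useful evidence. Your full-length, paired reads cover the antibody transcripts themselves. Naïve cells carry diverse, essentially unmutated IgM and IgD receptors, even when responding to interferon. Mutated, class-switched or heavily expanded sequences point to antigen-experienced cells, including some that genuinely fall inside your gate. Reading these sequences tests the very RNA you measured and needs no more blood.

Keep the bench plan, but add one analysis before calling hits intrinsic. Reconstruct immunoglobulin sequences from each library, measure the mutated, switched or expanded share, and rerun DESeq2 without samples clearly above the healthy range. Report surviving hits as consistent with changes within naïve cells, and mark the rest unresolved. Contamination is a plausible risk here, though I cannot say it will occur.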